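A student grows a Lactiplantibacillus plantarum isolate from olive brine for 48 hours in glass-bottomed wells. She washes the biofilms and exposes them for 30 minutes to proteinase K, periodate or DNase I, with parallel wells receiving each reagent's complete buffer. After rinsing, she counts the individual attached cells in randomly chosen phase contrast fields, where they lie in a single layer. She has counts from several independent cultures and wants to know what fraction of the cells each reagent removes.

Start with how a reading arises. Let B be the amount of attached biofilm and k the signal given per unit of it. After background subtraction, the signal is S = k × B. The ratio of treated to control readings is therefore

R = (k treated / k control) × (B treated / B control).

Reading 1 − R as the fraction removed requires the first factor to equal one.

With crystal violet, it need not. There, k is dye bound per unit biomass, and protease or periodate added to an established biofilm can increase staining, possibly by leaving a looser layer that is still attached. That explanation is unproven, and such a rise has to be checked against cell counts or biovolume.

Here the student has counted the cells themselves. A loosened cell counts once, just as a tightly packed one does, so k is the same in both groups and cancels. The ordinary calculation is right.

1. Average the counts per unit area within each well, and then across replicate wells from the same culture.
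2. For each culture, calculate R = treated count / matching buffer count. The control accounts for cells lost through buffer exposure and rinsing.
3. Calculate percentage removal as 100 × (1 − R). Half an hour without growth medium leaves little room for new growth.
4. Report the mean and confidence interval for each reagent, using independent cultures as the replicates.
5. Take a clear loss as support for the target's role in holding cells in place. If there is no loss, confirm that the reagent was active before interpreting it.

The DNase wells are read in the same way as the others. DNA can be the scaffold of a two-day-old lactic acid bacterial biofilm, and the enzyme can act even in salty spent medium. She can report all three removal percentages as calculated.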